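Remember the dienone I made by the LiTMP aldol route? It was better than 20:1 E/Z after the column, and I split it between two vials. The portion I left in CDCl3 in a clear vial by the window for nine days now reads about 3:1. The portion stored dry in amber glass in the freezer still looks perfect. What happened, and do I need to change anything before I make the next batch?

Your dienone almost certainly isomerized in the vial, most likely because of daylight. Conjugated dienones absorb the near UV that passes through windows, and nine days is ample to produce an E/Z mixture. CDCl3 also forms acid in light and air, which may have contributed. The intact freezer portion shows that the synthesis needs no change.

A few handling precautions should be enough:

- Keep storing the product dry in amber glass in the freezer, ideally under argon, and let vials warm before opening.
- Wrap flasks, the column and fractions in foil from the elimination onward.
- Run NMR samples promptly in C6D6 or in CDCl3 freshly passed through basic alumina, and recover them the same day.

If you want to identify the culprit, compare three small samples of the good material after a few days: C6D6 by the window, C6D6 in the dark, and your untreated CDCl3 in the dark. Change in the first implicates light, and change in the third implicates acid, provided the second stays clean.

The 3:1 portion is probably worth recovering. Check that the new signals fit an isomer (a disubstituted alkene typically couples at 11 to 12 Hz for Z and 15 to 16 Hz for E, while a trisubstituted one needs NOE), then repurify it away from light.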